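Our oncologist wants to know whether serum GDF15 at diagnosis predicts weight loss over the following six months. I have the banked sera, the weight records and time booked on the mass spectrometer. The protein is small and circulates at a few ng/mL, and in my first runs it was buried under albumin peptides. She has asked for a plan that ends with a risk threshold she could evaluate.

Any threshold depends on GDF15 surviving albumin removal. I will mix one volume of serum with one of pure water and three of acetonitrile, sonicate, centrifuge and keep the supernatant. That gives 60% solvent, which clears albumin better than 50% and partly unfolds proteins without urea. Buffer stays out, because salt sends small proteins into the pellet sooner, and I could mistake those losses for low patient values. Recovery is not guaranteed, so before modelling anything I will compare intact GDF15 spiked before and after precipitation, and check sensitivity and repeatability.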